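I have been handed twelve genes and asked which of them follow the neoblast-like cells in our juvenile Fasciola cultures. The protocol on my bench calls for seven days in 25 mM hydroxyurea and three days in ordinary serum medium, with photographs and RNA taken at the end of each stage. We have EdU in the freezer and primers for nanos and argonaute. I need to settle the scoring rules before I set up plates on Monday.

My first instinct is to pass genes that go down and come back up, using the photographs to confirm recovery. But that assumes the arrest is reversible. At this dose and duration, the worms can start enlarging again while labelled nuclei stay around sevenfold below controls. My rule could fail every real neoblast gene on the list.

I will therefore run untreated worms alongside, refresh the drug daily, and give separate worms from both groups a 24-hour EdU pulse ending on day 7 or day 10. Each readout gets divided by its same-day control. A gene passes if it drops with nanos and argonaute and remains down for as long as they and EdU do. Those genes go on to in situ co-localisation.

The evidence is thin, and I cannot say the cells are dead or gone for good. If we want a rebound criterion, I must first pilot lower doses, shorter exposures and longer washouts, then take the mildest treatment that suppresses labelling and demonstrably lets it return.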